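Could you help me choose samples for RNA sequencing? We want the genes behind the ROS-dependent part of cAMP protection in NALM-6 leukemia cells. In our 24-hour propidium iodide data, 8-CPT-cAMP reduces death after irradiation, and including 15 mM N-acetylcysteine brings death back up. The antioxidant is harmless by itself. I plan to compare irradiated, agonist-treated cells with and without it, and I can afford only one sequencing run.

Before making libraries, measure death in unirradiated cells given both compounds, alongside vehicle and each compound alone. N-acetylcysteine (NAC) and 8-CPT-cAMP jointly drive B-cell precursor leukemia cells into apoptosis, and at your dose you could lose a third or more. Your gene list might therefore describe drug toxicity, and you have yet to establish that any protection depends on ROS. If the combination clearly exceeds either component, abandon that comparison. No subtraction, from viability or expression data, will repair it, and less NAC is not known to be safe.

Rebuild the experiment around ascorbate, which scavenges ROS without this killing.

1. Put ascorbate through the same unirradiated compatibility test.
2. Seed 4 × 10⁵ cells/mL and allow one hour with 100 μM ascorbate, followed by 45 minutes with 100 μM 8-CPT-cAMP before irradiation. Try 10 Gy, checking that it suits NALM-6.
3. Carry vehicle, agonist, ascorbate, and the combination through both irradiated and sham arms. Score propidium iodide uptake at 24 hours.
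4. Stain parallel wells with CellROX Green two hours after exposure. Include a 30-minute treatment with 25–50 μM hydrogen peroxide, with and without ascorbate. Suppression must also be evident in your experimental wells, since success against peroxide does not guarantee it.
5. Once the sham combination proves nontoxic, compute K = 1 − (irradiated viability / matched sham viability). Protection is K without agonist minus K with agonist, worked out separately with and without ascorbate.

Let that outcome decide the sequencing. If ROS and protection decline together, confirm with another compatible scavenger, then sequence the ascorbate design with its sham controls. If ROS declines while protection holds, which is quite plausible, there may be no ROS-dependent program to find, and your money is better spent on agonist versus vehicle. If death overshoots irradiation alone, suspect toxicity and hold the samples back.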